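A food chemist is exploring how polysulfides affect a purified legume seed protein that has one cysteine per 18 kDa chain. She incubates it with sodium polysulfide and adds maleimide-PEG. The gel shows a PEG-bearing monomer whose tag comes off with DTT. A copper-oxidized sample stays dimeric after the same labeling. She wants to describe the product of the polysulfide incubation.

**1. Has she shown that the product is a persulfidated monomer?**

No. The removable tag points to added sulfur, but the labeling reaction can split a sulfur bridge between chains. Even if every chain had been in a covalent dimer, she could see this same band. For now, either a persulfide or a labile bridge fits.

**2. Does the copper sample prove that labeling preserves crosslinks?**

It shows only that ordinary disulfides survive. Bridges with extra sulfur can behave differently. Their cleavage is documented only narrowly, and not all are fragile, so she must test her own protein.

**3. What should she do to decide?**

She should divide a fresh incubation into three portions, giving one nothing, one 1–5 mM maleimide-PEG, and one the label followed by excess DTT. All go unboiled onto one non-reducing SDS gel. The unlabeled portion matters most, because its band intensities give the crosslinked fraction, dimer/(dimer + monomer). Finding only monomer there supports a persulfide or longer sulfur chain. Finding dimer that turns into tagged monomer next door suggests that labeling broke a bridge.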